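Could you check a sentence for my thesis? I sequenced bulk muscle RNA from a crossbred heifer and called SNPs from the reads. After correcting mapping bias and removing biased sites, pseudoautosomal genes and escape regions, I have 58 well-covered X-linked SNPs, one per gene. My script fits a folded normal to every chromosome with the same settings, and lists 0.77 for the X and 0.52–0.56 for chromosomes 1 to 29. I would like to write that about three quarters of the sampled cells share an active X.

Ratios like yours arise because embryonic cells each silence one X and hand that choice to their descendants. When one lineage outnumbers the other in a tissue, its alleles supply most of the X-linked reads.

That reading breaks down when a library is imbalanced on autosomes too, as might happen with material from two animals. The warning would be a folded estimate of at least 0.60 on either of the two autosomes nearest the X in size. Your script treated every chromosome alike, and no autosome exceeds 0.56, so the concern does not apply.

Go ahead with the usual interpretation. Take 0.77 as the approximate majority fraction and 1 − 0.77 = 0.23 as the minority. For an interval, resample the 58 SNPs with replacement, refit, and take the central 95% of the estimates. Your value is comfortably within the range where unphased estimates are dependable.

Your sentence can stand. Keep it specific to this muscle sample, and leave open whether the favored X came from the sire or the dam, which unphased reads cannot tell you.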